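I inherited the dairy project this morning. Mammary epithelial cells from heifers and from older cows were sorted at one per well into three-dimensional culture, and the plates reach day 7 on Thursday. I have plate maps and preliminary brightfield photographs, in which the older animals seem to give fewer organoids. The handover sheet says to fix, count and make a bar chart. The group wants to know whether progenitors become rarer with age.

I can think of two reasons for fewer organoids. Older cows might have fewer progenitors, or just as many that each build a clone too small to spot. The photographs would look the same either way, and a common size cutoff would not help. So I must not fix these plates. I need to test the empty-looking wells for living colony-forming cells.

Before Thursday, I will prepare irradiated feeders and check that our colony conditions work for both ages. The recipe I know is for mice, so I should try it on spare bovine cells.

On the day, I will log visibility and then collect every well individually. That takes 5 mg/ml dispase at 37°C for 60–90 minutes, followed by 3–4 minutes in 0.25% trypsin/EDTA and pipetting. Each suspension goes onto feeders in mammary colony medium with serum, EGF and 10 µM Y-27632, under 5% oxygen. Blank wells and tiny clones go in whole, as splitting could lose their few useful cells. I will dilute large organoids and write down the fraction used.

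After 6–7 days I will count epithelial colonies. The chart needs two panels. One will show the share of tested wells that gave any colony. The other will show each positive clone's yield, meaning colonies over fraction used, with medians marked. Age could lower either one.

I also want a table of seen or unseen against positive or negative for each age. I would expect about a twofold undercount for mouse luminal cells, but I have no grounds to apply that to cattle. I will rerun the numbers with a threshold of several colonies too, in case single ones are merely surviving founders.

Finally, a week in culture might switch on dormant potential. If the group wants activity at isolation, I need direct colony assays on a fresh sort. Calling these stem cells would take transplants.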